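Twelve peptides in one well can give less antibody signal than the best of them alone. I read that, with total peptide fixed, each is thinned out among the others, probably leaving antibodies holding on by one arm.

I also read that a second drug offered to cells can slow export of the first through the transporter OCT1. Possibly it gets inside and takes up the inward-facing site. Neither mechanism is proven, but both suggest that newcomers take room from whatever is being measured.

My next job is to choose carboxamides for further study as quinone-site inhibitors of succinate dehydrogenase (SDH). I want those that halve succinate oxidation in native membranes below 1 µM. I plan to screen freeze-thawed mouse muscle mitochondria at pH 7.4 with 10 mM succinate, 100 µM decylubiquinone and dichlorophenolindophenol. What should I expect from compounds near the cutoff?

I too would be crowding a limited space. SDH's quinone pocket is my well surface, and decylubiquinone is the newcomer. I should expect inflated IC50s, although I can't say by how much, and I might discard good borderline compounds.

Unlike a pooled peptide, my competitor can go at no cost in coverage. I'll omit it and measure succinate:cytochrome c reductase on endogenous quinone, using 50 µM cytochrome c at 550 nm and equal uninhibited SDH activity in every run. A complex III inhibitor would now score too, so I'll retitrate each compound with 20 mM glycerol-3-phosphate. I'll count it as an SDH hit only if this bypass gives a much higher IC50.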